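Antithrombin binds only some of the 3-O-sulfated motifs in the sugar chain heparan sulfate. I read today that deleting an enzyme that adds those sulfates can abolish binding while most of the modification survives. I would have called it gone.

My other reading was on brain sections, where a sensitive metal stain can be blank although mass spectrometry finds silver, probably because the stain responds only to certain inorganic deposits. Both times, a probe for some forms gets mistaken for a probe for all.

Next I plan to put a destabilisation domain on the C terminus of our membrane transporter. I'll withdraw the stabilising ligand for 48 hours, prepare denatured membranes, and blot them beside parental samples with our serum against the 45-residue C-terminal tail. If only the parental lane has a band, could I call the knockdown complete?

I'd be comparing two forms with a probe proven on one, and a form it can't bind reads as zero. My serum could be the antithrombin here, and the fusion the surviving sulfate. I might declare the transporter dispensable while the cells still have all of it.

So I couldn't. Tagging can abolish a tail serum's binding with every residue still present, probably by removing the free carboxyl group, which denaturing won't restore. I need to find out whether mine is affected. I'll add tagged cells kept on ligand, and probe a duplicate blot with an antibody against another region. Only if a band appears at the combined mass, and then falls on withdrawal, will I write "depleted".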